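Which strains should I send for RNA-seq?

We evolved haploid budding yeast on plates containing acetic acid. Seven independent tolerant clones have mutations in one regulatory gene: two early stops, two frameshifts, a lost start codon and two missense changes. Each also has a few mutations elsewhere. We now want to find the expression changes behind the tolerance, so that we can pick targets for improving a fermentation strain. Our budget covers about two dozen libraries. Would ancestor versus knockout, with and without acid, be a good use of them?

Most people would start with that knockout, since the mutations look like a list of ways to destroy a gene. But even start losses, early stops and frameshifts do not establish complete loss. A deletion can be sensitive to the very condition that the evolved alleles resist, in which case you would be choosing targets from a strain with the wrong phenotype. Settle this before making libraries.

1. Pick several observed alleles, including a missense change and an apparent null.
2. Make each exact nucleotide change at the native locus in the ancestor, leaving all other coding and regulatory sequence alone. Put any marker into the wild-type control too. These strains take priority over the knockout.
3. Spot tenfold dilutions of the ancestor, reconstructions, corresponding evolved clones and, if available, the deletion. Use unstressed plates and your exact selection recipe, including its pH. Another acid or a pathway reporter will not do, because strains can agree on those and still diverge under selection.
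4. Call an allele sufficient if its reconstruction matches its evolved clone. A sensitive deletion does not overturn that conclusion.
5. Backcross the evolved clones. Two tolerant spores per tetrad indicate one locus. Sequence tolerant and sensitive pools of about twenty spore clones each. Causal or tightly linked variants should approach 100% and 0% of reads respectively, with unlinked passengers near 50%. Use this cross to find other contributors if a reconstruction falls short. Score the heterozygous diploid too, though recessiveness does not prove complete loss.

Then sequence the ancestor and two validated reconstructions, with and without acid, in biological triplicate. That takes eighteen libraries and leaves six for the deletion as a comparator.

Deletions often do mimic disruptive alleles, and the evidence for reversals is too narrow to say how common they are. Your acid plates will show whether yours is a reasonable substitute.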